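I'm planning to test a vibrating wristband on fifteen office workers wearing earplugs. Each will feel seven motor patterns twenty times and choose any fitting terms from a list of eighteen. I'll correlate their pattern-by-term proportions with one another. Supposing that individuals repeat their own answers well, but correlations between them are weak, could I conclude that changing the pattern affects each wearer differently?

Your comparison assumes that different people put a given experience in the same slot. Where the choice of slot is left to them, each can follow a stable private convention. That produces consistent individuals who appear to disagree, even if they all notice the same changes.

A wearer who goes from "purring" to "rattling" could be marking exactly the step that another calls "smooth" to "rough". Your correlation would understate their agreement, with or without each term's baseline removed, and you would report a difference in language as one in perception. This happens with checklists for nerve stimulation. For a wristband it is a suspicion, which your data can test.

Work out how different the patterns are within each wearer's answers, and compare those distances across wearers. Take each person's centred, unstandardised proportions, keep the principal components covering 95% of the variance, and compute Euclidean distances for the 21 pattern pairs. Correlate these between people, and estimate chance by shuffling each matrix's pattern labels, rows and columns together. Strong agreement would mean that wearers find the same patterns similar, though not that their sensations are identical. Draw your conclusion only if the distances also agree poorly between wearers while repeating well within them.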